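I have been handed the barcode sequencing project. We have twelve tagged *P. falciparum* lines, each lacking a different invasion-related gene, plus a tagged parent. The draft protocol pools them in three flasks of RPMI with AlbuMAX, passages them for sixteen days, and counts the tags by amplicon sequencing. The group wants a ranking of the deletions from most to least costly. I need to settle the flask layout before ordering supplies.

I should grow the pool in human serum as well as AlbuMAX, at the same time, with every line adapted beforehand. Losing a ligand can cost almost nothing with one supplement and a great deal with the other. Since genes need not respond alike, the ranking itself could change. Deeper sequencing cannot reveal a cost that the medium never imposes.

1. I will split one batch of RPMI 1640 containing HEPES, glutamine and hypoxanthine. One part gets 0.5% AlbuMAX II, and another gets 10% non-immune, blood-group-compatible serum. A 50:50 blend makes a third arm.
2. I will reserve enough of each supplement lot for the whole run and give all flasks the same erythrocytes and handling.
3. Each line will spend two cycles alone in each medium, which limits switching effects in the early counts.
4. I will pool equal numbers of synchronized rings in three flasks per medium, at 5% hematocrit and 1% parasitemia, feeding daily and diluting regularly to 1%.
5. I will collect DNA at pooling and at each of eight cycles, since a weak line could nearly disappear within five.
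6. After calibrating the counts on known DNA mixtures, I will define p as a mutant's reads divided by the sum of its reads and the parent's. For each flask, I will regress ln[p/(1−p)] on 48-hour cycles, dropping unquantifiable points. The cost is the slope with its sign reversed.
7. I will give a ranking for each medium and test each mutant's cycle-by-medium interaction, allowing for multiple comparisons.

The evidence covers too few genes for me to predict which will move, or in which direction. An intermediate cost in the blend would support a supplement effect. I will confirm hits in both media with independent clones, a new serum pool and another red cell donor. Even then, the rankings will describe growth in culture only.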